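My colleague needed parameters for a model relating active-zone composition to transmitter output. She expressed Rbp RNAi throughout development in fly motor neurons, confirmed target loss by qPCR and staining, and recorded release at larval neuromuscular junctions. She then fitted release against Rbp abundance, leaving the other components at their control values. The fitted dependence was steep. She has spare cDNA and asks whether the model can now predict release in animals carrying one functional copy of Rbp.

Most people would start by putting the heterozygote's Rbp level into the fitted curve. However, that curve charges the whole defect to Rbp. Chronic Rbp RNAi can remove about half of unc-13 mRNA, deplete Unc-13A almost as severely as its own hairpin does, and lower cac and Rim. Holding these constant may exaggerate Rbp's direct effect.

She should first assay all three partners in the spare cDNA. Relative expression is E^(control Ct − knockdown Ct), where E is amplification per cycle, divided by the geometric mean of that term for stable references. A component should stay at its control value only if its confidence interval excludes a drop that matters to the model. For those that fall, she should sum immunostaining intensity within each Brp-marked active zone.

If partners are depleted, the fit describes a combined perturbation and may not transfer to heterozygotes. Unc-13's share of the defect is unproven, and expression data cannot supply it. She would need to restore the partner, or lower Rbp in a way that spares it, before fitting an Rbp-specific parameter.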